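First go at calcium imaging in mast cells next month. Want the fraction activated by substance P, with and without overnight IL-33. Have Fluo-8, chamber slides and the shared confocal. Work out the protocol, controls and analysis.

I'd compare overnight IL-33 (10 ng/mL) with vehicle, using one substance P dose per chamber. Check your cells first: LAD2, skin and mouse peritoneal mast cells respond through MRGPRX2 or Mrgprb2, whereas bone marrow-derived cultures often respond poorly.

Attach cells to poly-D-lysine-coated, coverglass-bottom chambers for 30 minutes. Load with 2 to 4 µM Fluo-8 AM and 0.02% Pluronic for 30 minutes at 37°C in HEPES-buffered HBSS with calcium. Wash gently and rest for 15 minutes.

Image at 20x with low 488 nm power and an open pinhole, at one frame per second. Record one minute of baseline, two after buffer and two after substance P, then add 2 µM ionomycin. Pilot 0.1 to 10 µM substance P and pick a half-maximal dose. Include buffer-only chambers and compound 48/80 (10 µg/mL) as a positive control. Pipette slowly, since mast cells respond to shear and detach easily.

In Fiji, outline cells, subtract background and calculate ΔF/F0. Divide responders by ionomycin-positive cells, using one cutoff for both groups, initially around 0.3. Report buffer responses separately, because IL-33 could increase them and inflate any per-chamber threshold. Aim for 100 cells per chamber, duplicate chambers and three independent experiments, paired by day.

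If you also need evidence of degranulation, add fluorescent avidin staining or a beta-hexosaminidase assay.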